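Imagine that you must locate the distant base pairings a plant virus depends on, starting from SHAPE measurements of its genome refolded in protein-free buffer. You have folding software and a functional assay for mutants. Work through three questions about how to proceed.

The usual approach searches only SHAPE-directed optimal and suboptimal folds, which miss some functional pairings in refolded tomato bushy stunt virus RNA. Treat that as possible here.

1. Why are pairings missed? Partly, some are largely unformed in the sample, so the averaged data count against them.

2. Where should candidates come from? Combine long-range helices from otherwise identical folds with and without SHAPE data, at unlimited distance. Expect partial recovery.

3. What should you do with a highly reactive candidate? Keep it, disrupt each strand, and accept it if compensatory mutation restores function.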